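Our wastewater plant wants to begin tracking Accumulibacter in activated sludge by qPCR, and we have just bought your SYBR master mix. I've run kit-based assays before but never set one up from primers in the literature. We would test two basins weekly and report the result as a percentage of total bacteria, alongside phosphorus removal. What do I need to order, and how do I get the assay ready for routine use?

Order two desalted 16S primer pairs: 518f/PAO-846r for Accumulibacter (see He, Gall and McMahon, 2007) and a general bacterial pair such as 341f/534r. You also need a bead-beating soil DNA kit, a synthetic Accumulibacter 16S fragment spanning both amplicons, fluorometric DNA quantification, and optical plates and seals. Check whether your instrument needs ROX.

Start with 20 µL reactions containing 300 nM of each primer and 1 to 5 ng DNA. Use the mix's stated activation step, then run a 58 to 66 °C annealing gradient, allowing about 30 seconds of extension. Choose the highest temperature that amplifies well with one melt peak, check the product on a gel, and sequence the Accumulibacter amplicon once.

Run triplicate tenfold standards from 100 million to 100 copies, aiming for 90 to 110% efficiency and R² above 0.98. Test for inhibition by diluting sludge DNA tenfold, which should add about 3.3 cycles. Late signal in general bacterial blanks is normal, provided it is well clear of your samples.

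For routine use, sample at the same point at the end of the aerobic zone and freeze pellets from 1 mL. Include standards, blanks and an aliquoted reference sludge DNA in every run. Report the ratio as a percentage of bacterial 16S copies, since copies per cell vary, and collect two or three months of baseline before setting action levels.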